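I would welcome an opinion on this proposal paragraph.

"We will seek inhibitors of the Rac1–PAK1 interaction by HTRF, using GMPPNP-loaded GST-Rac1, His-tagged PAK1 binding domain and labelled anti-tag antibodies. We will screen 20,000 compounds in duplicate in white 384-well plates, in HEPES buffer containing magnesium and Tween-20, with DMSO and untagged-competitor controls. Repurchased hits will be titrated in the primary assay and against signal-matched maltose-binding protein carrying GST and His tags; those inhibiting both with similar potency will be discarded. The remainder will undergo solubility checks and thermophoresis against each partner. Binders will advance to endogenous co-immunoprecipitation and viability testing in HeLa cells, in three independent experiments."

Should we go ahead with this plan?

A fall in HTRF signal means less acceptor emission relative to donor emission, which can happen while Rac1 and PAK1 remain bound. Compounds may absorb light, fluoresce, quench the donor or disrupt recognition of either tag. Your doubly tagged maltose-binding protein shares those vulnerabilities but has no interaction to break, so such compounds should inhibit both assays. Matching the signal and comparing potencies makes that a fair filter without discarding real inhibitors that interfere only at higher concentrations.

Could the starting signal arise without the intended interaction? GST dimerizes, but that alone would not bring a His tag alongside it. The untagged competitor will show how much of the signal depends on specific binding.

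Some unwanted compounds could pass the counterscreen. Aggregators might affect Rac1 more than the sturdy control protein, but Tween-20, solubility checks and thermophoresis against each partner reduce that risk. Chelators could destabilize nucleotide binding, although micromolar compound should make little impression on the usual millimolar magnesium. GMPPNP guards against signal loss through hydrolysis, and repurchasing addresses degraded or misidentified library material. A compound that binds Rac1 and disturbs its active conformation would still inhibit the interaction, and you do not claim a particular binding site.

Thermophoresis also relies on fluorescence, but it does not use the antibody pair, and the worst optical offenders will already be gone. In cells, reduced co-immunoprecipitation could reflect toxicity, which you test, or less GTP-bound Rac1. The latter would matter more if this were your only evidence, but these compounds will already have shown binding and inhibition with purified proteins. A negative result could reflect poor entry or washout, which would not overturn the biochemistry.

I would go ahead as planned. I am fairly confident that the main routes to a false hit are covered, and the larger remaining risk is simply that 20,000 compounds yield few inhibitors of this interface.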